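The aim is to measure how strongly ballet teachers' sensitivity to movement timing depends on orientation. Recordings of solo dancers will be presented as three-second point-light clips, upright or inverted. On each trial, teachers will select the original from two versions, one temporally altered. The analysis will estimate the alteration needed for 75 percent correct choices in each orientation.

Our primary condition will assign three random time offsets to the three joints within each limb. With paired fighters in short-lived dots, inversion roughly doubles such thresholds but barely changes those for the seemingly more configural shifting of intact limbs. Because this difference may not extend to solo dance, we will interleave a matched condition, using three limbs in both and giving each whole limb one of the same offsets. We will divide each teacher's inverted threshold by the upright one and take a reliably greater within-limb ratio as showing that the scheme matters for dance.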